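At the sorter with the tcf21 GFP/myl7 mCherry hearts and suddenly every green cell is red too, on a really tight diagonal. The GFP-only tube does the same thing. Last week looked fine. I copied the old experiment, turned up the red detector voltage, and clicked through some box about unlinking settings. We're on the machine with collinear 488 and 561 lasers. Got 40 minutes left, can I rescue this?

Yes, probably. GFP is spilling into the red detector, and raising that voltage left your copied compensation too low.

1. Put the sample on ice. Restore last week's voltages and compensation together by relinking or making a fresh copy.
2. Briefly run GFP-only cells. Their red median should match the negatives. If so, check your gates and sort.
3. If not, or if you need the higher voltage, spend ten minutes recalculating compensation with nonfluorescent, GFP-only and mCherry-only cells, keeping everything on scale.
4. If controls are missing, increase GFP subtraction from red manually until those medians match.

With 25 minutes left, start sorting regardless. Gate on the GFP-only diagonal, and take myocytes from the red, GFP-negative population. Either way, collect green singlets slightly redder than the GFP-only control in their own tube, since some larval ventricular epicardium can be weakly mCherry-positive. Check that by confocal in stage-matched hearts before pooling. Keep anything already collected separate.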